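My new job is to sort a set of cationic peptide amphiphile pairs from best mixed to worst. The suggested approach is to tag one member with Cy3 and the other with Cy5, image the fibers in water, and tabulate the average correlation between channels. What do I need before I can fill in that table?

I need to remember that I'd be measuring labeled samples. With cationic C16 amphiphiles, reversing the tags changes the correlation's average and distribution, even with sparse labels far from the β-sheet segment. I won't trust an image order without both arrangements, independently prepared several times together, to see whether reversal outweighs repeat variation.

My qualitative order will come from dye-free samples. I'll look for circular dichroism that deviates from the composition-weighted pure signals, then for deuterium exchange kinetics that converge in the mixture. Both suggest mixing. I'll keep the pictures for coarse structure.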